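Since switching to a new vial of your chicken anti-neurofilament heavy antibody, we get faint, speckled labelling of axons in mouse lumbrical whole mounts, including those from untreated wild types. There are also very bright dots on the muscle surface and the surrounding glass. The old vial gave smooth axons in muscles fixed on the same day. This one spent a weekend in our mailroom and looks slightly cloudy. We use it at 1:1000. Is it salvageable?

Possibly, but I'd ask for a replacement now. The cloudiness and bright dots on the glass point to aggregated antibody, which leaves less soluble antibody to label the axons. Your good result with the old vial makes fixation or real axonal damage unlikely. IgY usually tolerates a weekend at room temperature, so the vial may have overheated, frozen or been faulty already. Send us the lot number, a photograph of the vial and images from both vials.

Meanwhile, spin it at about 15,000 g for 10 minutes at 4°C and transfer the supernatant to a clean tube without disturbing any pellet. Try that at 1:1000, 1:500 and 1:250 on spare wild-type lumbricals, with your usual incubation. Include a no-primary control and, if any remains, the old vial at 1:1000. Use freshly filtered blocking buffer and image everything at the same settings.

If the dots disappear and the axons are smooth, the supernatant is usable at whichever dilution matches the old vial. If the dots go but the axons remain faint or broken at 1:250, too much activity has been lost. Dots in the no-primary control implicate the secondary or buffer, so spin the secondary too and remake the solutions. Microbial growth is the other explanation for cloudiness, particularly without azide. Discard the vial if it smells, clouds again after spinning or shows bacteria in a drop under phase contrast.

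Even if it recovers, I'd keep it away from irreplaceable samples and degeneration scoring, because patchy labelling can pass for fragmentation. Muscles you've already stained can often be washed and restained with good antibody, although the surface dots may remain. Unstained fixed muscles will keep for a couple of weeks in PBS with 0.02% azide at 4°C while you wait. Store the replacement as its datasheet directs, avoid repeated freezing and thawing, and give it a brief spin before each use.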